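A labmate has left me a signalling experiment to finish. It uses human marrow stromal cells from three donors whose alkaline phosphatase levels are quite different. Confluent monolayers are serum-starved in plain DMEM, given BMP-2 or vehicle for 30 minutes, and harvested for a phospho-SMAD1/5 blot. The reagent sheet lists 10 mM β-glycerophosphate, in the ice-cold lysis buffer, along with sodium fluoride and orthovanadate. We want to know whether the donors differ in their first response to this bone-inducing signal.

Seeing β-glycerophosphate next to donors with unequal alkaline phosphatase makes me check where the compound goes. It causes trouble when living cells sit in it for days or weeks. They release phosphate at rates that depend on donor and maturity, each feed resets the level, and both gene expression and mineral are affected. For that kind of culture I would use about 3 mM sodium phosphate at pH 7.4 and screen the deposit's calcium-to-phosphate ratio. Labs report mixed results with that substitution, so I would test it by assaying my own spent medium.

Here it appears only in the lysis buffer. The cells meet it as they are broken open, after the response has happened, and its job is to inhibit phosphatases. All three donors see the same phosphate while alive, and I am not growing mineral. I will follow the sheet as written.

1. I will match passage, density and starvation time across donors, and prepare one BMP-2 dilution for all of them.
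2. I will stagger the additions so that every well, including the vehicle controls, gets exactly 30 minutes.
3. With the plates on ice, I will rinse in cold buffered saline and scrape into the lysis buffer, with its phosphatase inhibitors and fresh protease inhibitors.
4. I will clear the lysates at 4 °C, measure protein, and heat equal amounts in sample buffer.
5. I will run the donors on the same gel, transfer, and block with BSA in Tris-buffered saline with Tween.
6. I will probe for phospho-SMAD1/5 and the corresponding total SMAD, check loading, and keep exposures within the linear range.
7. I will divide phosphorylated by total signal and compare each treated sample with its own vehicle control.

If a difference holds up in independent cultures, I will report it as a difference in early BMP signalling among these three donors. The phosphate supply gives me no reason to redesign anything.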